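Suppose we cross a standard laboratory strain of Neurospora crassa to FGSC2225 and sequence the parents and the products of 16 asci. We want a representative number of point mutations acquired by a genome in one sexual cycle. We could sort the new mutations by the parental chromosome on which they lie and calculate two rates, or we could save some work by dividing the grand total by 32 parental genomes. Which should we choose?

One parent is FGSC2225, whose genome undergoes very little repeat-induced point mutation (RIP) even alongside a proficient mate. That makes sorting the right choice, as the origin of the counts shows.

RIP acts on duplicated DNA in the haploid parental nuclei before they fuse. Let the laboratory genome acquire L mutations per cycle and the FGSC2225 genome acquire M. Counting each distinct mutation once, an ascus contains L + M, and 16 asci contain 16(L + M). Dividing by 32 yields (L + M)/2.

This represents proficient genomes only when both parents are proficient. With L near the proficient average of 135 and M near 5, it gives 70, about half of L. The number of asci cancels, so more sequencing cannot help.

We therefore assign mutations using neighbouring parental markers and divide each parent's total by 16. As proficient strains also differ widely, we judge competence from clustered C-to-T or G-to-A changes in well-covered repeats. If FGSC2225 has almost none throughout, we report M separately and take L, undivided, as our representative rate.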